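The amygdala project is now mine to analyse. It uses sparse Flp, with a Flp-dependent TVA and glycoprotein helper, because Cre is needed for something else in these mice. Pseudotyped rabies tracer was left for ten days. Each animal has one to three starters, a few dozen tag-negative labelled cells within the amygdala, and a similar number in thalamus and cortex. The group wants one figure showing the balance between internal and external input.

My first impulse is to plot internal over external counts, but changing the recombinase doesn't guarantee a silent helper. A trace of TVA made without Flp can admit tracer into cells whose tag never stains. That would pad only the amygdala count, perhaps by as much as one starter contributes. Good pseudotyping doesn't prevent it. I can't assume this construct leaks like a Cre-dependent one, so I must measure it.

I'll request several Flp-free animals with identical batches, doses, coordinates and sampling, kept for the full ten days. Shorter survival would understate the background. I'll check that their thalamus and cortex are empty.

With L for internal non-starter cells, D for external cells and B for control amygdala cells, my figure will show (mean L − mean B)/mean D, bootstrapping animals from both groups. Beside it go the raw counts and each animal's (L − Bmax)/D, using the largest B. Animals at or below Bmax stay in, marked as locally indistinguishable from background. My caption will claim only what withstands that subtraction.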